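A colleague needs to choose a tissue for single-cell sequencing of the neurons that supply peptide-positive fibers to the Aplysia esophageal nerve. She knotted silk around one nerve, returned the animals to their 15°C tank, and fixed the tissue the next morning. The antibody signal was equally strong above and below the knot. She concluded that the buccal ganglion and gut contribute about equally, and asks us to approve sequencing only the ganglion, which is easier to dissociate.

Disconnected Aplysia axons can keep their peptide staining for a couple of days at this temperature. An evenly stained nerve the next morning therefore says nothing about origin, and sequencing the ganglion could miss most of the cells she wants. The overnight accumulation expected from fast transport may never develop.

Hold the sequencing order. She should repeat the operation, tying one nerve tightly enough to effectively sever it, and **fix after 72 hours**, since two days is unreliable. She should then immunostain and compare each segment along its length with the untied partner nerve, looking for loss.

If the ganglion side has faded, most of the cell bodies are peripheral, and she should search the gut. If the gut side has faded, the ganglion is the right choice. The connected side need not brighten. If neither fades, the question stays open, and she should try a longer interval, because the timing has only thin support. Before buying reagents, she should locate the cells with several biocytin backfills combined with peptide staining.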